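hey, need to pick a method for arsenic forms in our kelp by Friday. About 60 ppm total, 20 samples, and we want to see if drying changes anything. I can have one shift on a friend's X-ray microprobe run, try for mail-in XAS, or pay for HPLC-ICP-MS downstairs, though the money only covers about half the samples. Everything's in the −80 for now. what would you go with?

I'd go with HPLC-ICP-MS downstairs. Most arsenic in kelp is usually in arsenosugars, which chromatography can separate from one another and from DMA and inorganic arsenic. XANES barely distinguishes many of those organic forms, so it could miss a real drying effect.

Ten analyses can make a decent paired experiment:

- Pick five independent samples, grind each under liquid nitrogen, and split it. Keep one half frozen and dry the other by the process you care about. Record the water loss so you can compare on a dry weight basis.
- Extract the control straight from frozen, since freeze-drying is itself a drying treatment. About 0.2 g dry equivalent in 10 mL of water or dilute methanol is a usual starting point. Avoid hot acid, which degrades arsenosugars.
- Get total arsenic on both the tissue and the extracts, because drying can change how much comes out and mimic a change in species.
- Ask for anion exchange, plus cation exchange if affordable, with a blank and a seaweed reference material.

Before Friday, ask whether the lab can identify arsenosugars with standards or a characterized extract, and whether the quote includes totals and quality controls. If they only run the routine species, sugar peaks can be misassigned, and I'd send the samples to a seaweed lab. If your concern is purely food safety, ask about an inorganic arsenic assay, which may be cheap enough to cover all twenty.

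Mail-in XAS becomes the better choice if extraction recovery is poor or you care about sulfur-bound arsenic and oxidation state changes that extraction can disturb. Your concentration is workable in fluorescence on a cryostat, though wet tissue will be several times weaker if 60 ppm is a dry weight figure. I'd only use the microprobe shift if you need to know where the arsenic sits.

Keep spare aliquots of every pair at −80 so that XAS stays open as a follow-up.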